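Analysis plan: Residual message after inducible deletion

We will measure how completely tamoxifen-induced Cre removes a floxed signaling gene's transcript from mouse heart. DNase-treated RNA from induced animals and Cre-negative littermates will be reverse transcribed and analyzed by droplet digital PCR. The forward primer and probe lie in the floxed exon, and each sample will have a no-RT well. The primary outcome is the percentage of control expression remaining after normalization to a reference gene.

Before counting droplets, we will search the reference and strain assemblies with the spliced mRNA for intronless retrocopies. A transcribed copy can retain the primer and probe sites, producing positive droplets after complete deletion while no-RT wells stay clean. This would understate deletion efficiency.

If copies match, we will redesign the primers so that their 3' ends sit on bases unique to the parent, then verify specificity against cloned parent and copy templates. Residual signal will be attributed to the floxed gene only after several cloned amplicons have been sequenced and matched to that locus.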